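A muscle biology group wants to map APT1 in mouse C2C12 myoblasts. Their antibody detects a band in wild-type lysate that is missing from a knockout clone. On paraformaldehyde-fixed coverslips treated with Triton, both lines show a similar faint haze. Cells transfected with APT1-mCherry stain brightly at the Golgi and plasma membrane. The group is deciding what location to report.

**1. What would a quick conclusion get wrong?**

Reporting the Golgi and plasma membrane would assign the fusion's behavior to the native protein. A fluorescent tag is about as large as APT1 and appears to drive that pattern. Calling the haze cytosolic would also be wrong, because the knockout has it too. An antibody can stain overexpressed APT1 and entirely miss the endogenous protein, probably because the epitope is masked. A milder detergent is unlikely to solve that.

**2. What should the group do at the bench?**

They should use denaturing antigen retrieval where they now use Triton.

- Fix cells on glass in 3% paraformaldehyde at 37°C for 20 minutes.
- Give three PBS washes, 10 minutes in 50 mM ammonium chloride, and three further washes.
- **Soak for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0.** Room temperature is a reasonable choice.
- **Heat at 95°C for 5 minutes with the coverslips covered by buffer.**
- Cool, and remove the SDS with at least three PBS washes.
- Block overnight in PBS with 0.5% BSA, ideally at 4°C.
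- Incubate with primary and then secondary antibody for 30 minutes each at room temperature, with three washes after each.

**3. What would make the new images believable?**

Mainly mitochondrial staining is the expectation, but support comes from limited work in human cells, and other labs report mixed outcomes. The group must test it in their myoblasts by processing both genotypes with retrieval and with 5 minutes of 0.1% Triton. Only a signal absent from the knockout counts.

They should confirm that cells stay attached and that TOM20 and GM130 still mark normally shaped organelles. Independently, APT1 should enrich with TOM20 in gradient-purified mitochondria depleted of tubulin and GM130. Weak cytosolic staining would not exclude a soluble pool, which SDS might extract.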